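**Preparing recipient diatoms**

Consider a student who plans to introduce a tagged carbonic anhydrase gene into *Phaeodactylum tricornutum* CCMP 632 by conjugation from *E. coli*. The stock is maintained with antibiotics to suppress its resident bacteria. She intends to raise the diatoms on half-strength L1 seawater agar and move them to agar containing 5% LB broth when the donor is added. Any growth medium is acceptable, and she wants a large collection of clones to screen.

The recipient's medium before mating strongly affects the yield. When antibiotic-maintained CCMP 632 spends four days on agar containing 5% LB, it produces more than twice as many cells, and those cells give more than twice as many colonies per cell. Treating LB solely as food for the donor therefore forfeits over half the colonies, even when cell numbers are matched.

Prepare 1% agar in half-strength L1 with 5% LB. Grow the diatoms on it for four days at 18°C under 14 hours of daily light, and resuspend them at 5 × 10⁸ cells/mL. Combine 200 µL with an equal volume of concentrated donor on a fresh plate of the same medium. After 90 minutes in darkness at 30°C, allow two days under growth conditions, then select on agar without LB.

The benefit is not established for other strains or bacterial loads, which call for a preliminary comparison of growth and colony yield with and without LB. For this student's culture, LB should go directly into the growth plates.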